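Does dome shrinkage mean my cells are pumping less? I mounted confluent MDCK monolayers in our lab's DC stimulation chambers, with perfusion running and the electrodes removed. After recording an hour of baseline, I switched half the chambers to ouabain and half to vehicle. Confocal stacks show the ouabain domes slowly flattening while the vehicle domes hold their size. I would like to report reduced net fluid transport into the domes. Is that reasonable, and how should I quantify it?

**Best answer:** That is a reasonable reading, and a standard comparison with vehicle will do.

Shrinking domes become misleading in these chambers when a DC field is applied. The field sends the surrounding monolayer migrating, which probably makes the rims fail and can hide inward transport. In that case you would stall migration and analyze only stationary regions. With your electrodes removed, there is no field to drive that migration. Adding a PI3K inhibitor would only introduce a second drug that might affect transport.

Segment each cavity and calculate V(t)/V0, where V0 is its mean volume before the medium switch. Average the domes within each chamber, then compare ouabain with vehicle across independent cultures. Show the full time courses, and confirm that the cells remain healthy and the sheet intact, as you would for any drug treatment.

Ouabain inhibits the sodium-potassium pump that powers salt and water movement into the space beneath the cells. Gradual flattening is what you would expect when that inflow no longer balances normal leakage.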